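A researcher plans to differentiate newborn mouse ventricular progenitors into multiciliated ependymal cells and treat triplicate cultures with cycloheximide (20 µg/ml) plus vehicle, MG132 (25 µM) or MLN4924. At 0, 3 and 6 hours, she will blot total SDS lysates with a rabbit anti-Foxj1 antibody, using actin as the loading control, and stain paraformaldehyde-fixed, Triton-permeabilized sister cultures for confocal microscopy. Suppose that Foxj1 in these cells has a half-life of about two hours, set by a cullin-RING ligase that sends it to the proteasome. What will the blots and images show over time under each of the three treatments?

Let's begin with the clock. Cycloheximide stops new synthesis, so a two-hour half-life leaves about 35% of Foxj1 at three hours and 12.5% at six. Now we ask whether anything else in the protocol bends that curve.

First come the drugs. Cycloheximide also depletes other short-lived proteins and gradually lowers free ubiquitin, which could slow late degradation. MG132 stresses cells and inhibits some other proteases, while MLN4924 stabilises many cullin substrates. Over six hours in postmitotic cells, these effects are unlikely to erase a severalfold difference. The resulting stress responses cannot make much new Foxj1 with translation blocked, and matched, dilute vehicle should do little. Actin is long-lived enough to remain a sound reference.

Next, could Foxj1 be hidden from us? MG132 allows ubiquitination to continue, so some protein may move into a high-molecular-weight smear or become poorly soluble. Total SDS lysis recovers chromatin-bound and most aggregated protein, and deubiquitinases usually keep much of a stabilised substrate at its normal size. We might lose a little of the main band, but probably not most of it.

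For the images, paraformaldehyde fixes nuclear Foxj1 before Triton opens the membranes, so extraction should be minor and similar across treatments. Any antibody background on cilia or cytoplasm can be excluded by measuring nuclei.

We therefore expect the vehicle blots to fall from 100% to roughly 35% and then 12%, with steady actin and nuclear staining fading towards background. With MG132, Foxj1 should stay near its starting level, possibly with a faint upper smear. With MLN4924 at an effective dose, it should also persist, without the added smear, because cullin-dependent ubiquitination is blocked. Nuclei should remain bright under both inhibitors. A small early loss while the drugs take effect is possible, but neither should raise Foxj1 appreciably above time zero.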